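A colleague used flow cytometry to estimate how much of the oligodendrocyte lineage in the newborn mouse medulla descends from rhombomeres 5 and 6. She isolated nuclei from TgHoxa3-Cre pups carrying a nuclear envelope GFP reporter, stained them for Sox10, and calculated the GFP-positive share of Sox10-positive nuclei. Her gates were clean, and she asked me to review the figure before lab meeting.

Reporting that share as the r5/r6 contribution would omit any cells from caudal r6, which TgHoxa3-Cre misses. I advised repeating the same calculation per pup with MafB-Cre, which spans both segments, and checking for late Cre expression. Egr2-Cre, marking r3 and r5, should run alongside. Labeling by all three indicates r5, by all except Egr2-Cre rostral r6, and by MafB-Cre alone probably caudal r6. Because evidence for these limits is sparse, she should first measure each domain against the Egr2-Cre r5 stripe in matched embryo sections.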